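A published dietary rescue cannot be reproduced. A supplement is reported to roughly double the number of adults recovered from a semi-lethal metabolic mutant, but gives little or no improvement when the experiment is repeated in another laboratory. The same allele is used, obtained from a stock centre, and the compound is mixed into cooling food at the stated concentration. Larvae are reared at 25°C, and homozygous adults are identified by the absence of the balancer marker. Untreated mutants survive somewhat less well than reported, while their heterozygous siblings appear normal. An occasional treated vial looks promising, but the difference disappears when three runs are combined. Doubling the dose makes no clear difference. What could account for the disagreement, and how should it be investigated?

My best bet is that the rescue depends on something that differs between the laboratories, most likely the base food. The failed double dose argues against simple underdosing, and occasional good vials are expected by chance when few mutants survive.

I would consider these causes, in order:

- The diet or its microbes may impose a second limitation that the supplement cannot fix, which would also explain the poorer baseline. Match the original recipe, especially the yeast, sugar and preservatives. The antifungal nipagin (Tegosept) can stress mitochondria and may mask a supplement's benefit if your mutant's are already impaired. Healthy heterozygotes do not show that the food suits mutants.
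- The stock may carry modifiers or a second harmful mutation, since these accumulate over balancers. Confirm the allele, then test it over a deficiency or an independent allele. If that restores rescue, backcross for at least five generations.
- The compound may be degraded or undissolved at either dose. Use a fresh lot of the same form, add it in solution below about 50°C, and make food fresh. Blue food dye will reveal uneven mixing or poor feeding.
- Crowding or scoring may obscure the effect. Seed 30 to 50 larvae per vial and count daily until emergence ends, because mutants often come late. A fluorescent balancer lets you pick homozygotes directly and avoids misreading markers such as Curly.

First, ask the authors for their stock, food, detailed protocol and raw counts. Then test both stocks on both foods, with fresh supplement or vehicle. Start with about eight vials per condition in each of three runs, scored blind. Analyse the proportion of homozygotes surviving, with vials as replicates and run as a block. If the defect affects mitochondria and your food contains nipagin, also test supplement and vehicle with and without it, in mutants and healthy controls, watching for mould. A larger benefit over vehicle without nipagin indicates masking, even if omission alone does nothing.

Rescue that follows the food points to diet, while rescue that follows the stock points to background or its microbes. Rescue everywhere implicates your earlier compound or handling. If nothing works, measure uptake in larvae and ask the authors to repeat it blind. With uptake confirmed and a confidence interval excluding a doubling, the original effect was probably overestimated, which is worth reporting.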